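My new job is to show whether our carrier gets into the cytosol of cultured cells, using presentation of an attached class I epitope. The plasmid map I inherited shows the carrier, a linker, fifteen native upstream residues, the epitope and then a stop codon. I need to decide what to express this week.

That stop codon comes too early. An epitope with a finished C-terminus can load MHC-I from outside, so I could see presentation with no delivery. I need a native tail that the proteasome must remove. A residue or two would block loading but probably go unprocessed, so I want at least seven, ideally 13–16. Those figures come from a single epitope, so I will express several lengths. I will keep the strongest one that signals after 18 hours at 37 °C and stays silent after 3 hours at 4 °C.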